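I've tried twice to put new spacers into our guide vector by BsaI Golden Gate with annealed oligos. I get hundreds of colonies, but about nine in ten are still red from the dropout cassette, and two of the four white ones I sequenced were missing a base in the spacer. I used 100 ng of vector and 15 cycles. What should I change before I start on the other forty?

Most likely uncut or religated vector is surviving the reaction, while the missing bases are a separate problem from oligo synthesis. I'd change the following and test it on two spacers.

- Finish with a digest. Use 50 ng of vector, fresh BsaI-HFv2 and fresh T4 ligase buffer for 30 cycles of 5 minutes each at 37 and 16 °C. Heat-inactivate at 80 °C for 20 minutes, then add more BsaI for an hour at 37 °C to cut the remaining parent.
- Check the insert. Confirm that the overhangs match and that no BsaI site is created. Phosphorylate the oligos at 10 µM each with T4 PNK, heat to 95 °C for 5 minutes and cool slowly. Dilute 1:100 and use 1 µl, roughly a two- to fourfold molar excess for a typical vector.
- Check that the vector cuts. Digest 300 ng with BsaI alone and run it beside uncut plasmid. If much stays intact, replace the enzyme, clean up the prep and look for Dcm sites overlapping the BsaI sites.

Run a no-insert control too. If the vector cuts well and adding insert gives no extra white colonies, suspect the annealing, overhangs or ligase. If red still dominates, gel-purify one large batch of cut backbone and use ordinary ligations for all forty.

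For the deletions, look at where they fall in the traces. Different positions within the spacer point to synthesis errors, so reorder that pair. The same missing base in both clones should send you back to the order sheet, and losses at a junction suggest a misdesigned or damaged overhang. Two of four is too few to justify purified oligos for the whole set.

You only need one correct clone per guide, so some red background is tolerable. Let the colour develop overnight in the fridge, pick three whites each, and sequence the spares only when the first fails.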